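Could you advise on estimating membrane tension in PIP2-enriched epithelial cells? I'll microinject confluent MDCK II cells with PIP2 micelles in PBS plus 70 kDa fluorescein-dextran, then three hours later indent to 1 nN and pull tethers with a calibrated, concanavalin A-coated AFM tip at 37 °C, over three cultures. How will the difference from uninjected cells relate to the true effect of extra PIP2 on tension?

Suppose I got a clean, reproducible difference that turned out to be wrong. The step I'd suspect first is the injection, since uninjected cells never experience the puncture, added volume or dextran. To fool me, that disturbance would have to shift tether force by a good fraction of the PIP2 effect three hours later. Yet membranes reseal within seconds to minutes, and calcium, volume and cortical actin generally recover within minutes to tens of minutes. Retained 70 kDa dextran also shows that a cell has resealed. In fluorescent cells with normal shape and junctions, I'd expect little residual effect, and a few dextran-only injections would confirm that.

Next I'd ask whether the tether reports what I think it does. Apparent tension is F²/(8π²κ), where F is the tether force and κ is the bending modulus, and it includes both bilayer tension and membrane-cortex adhesion. Extra PIP2 could change κ, but it is a minor lipid, so a large change is unlikely. Pulling also adds a viscous force that may grow with stronger attachment, so I'd match speeds and extrapolate a subset to zero speed.

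I'd therefore expect the difference from uninjected cells to be a fair estimate of the effect of the delivered PIP2, with little bias from injection. Most likely tether force will rise, because PIP2 recruits and activates ezrin and related linkers. I'd report that as increased apparent membrane tension at three hours, probably reflecting mainly stronger attachment to the cortex.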